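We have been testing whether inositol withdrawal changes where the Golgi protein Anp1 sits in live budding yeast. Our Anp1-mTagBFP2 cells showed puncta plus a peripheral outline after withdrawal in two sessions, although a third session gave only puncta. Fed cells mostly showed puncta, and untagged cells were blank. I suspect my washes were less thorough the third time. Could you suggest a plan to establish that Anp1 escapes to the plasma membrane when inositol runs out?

The third session may be telling you something, so keep it in the analysis. In yeast, mTagBFP2 can give internal proteins a false plasma membrane signal that is present in some experiments and absent in others. Blank untagged cells cannot exclude this, because they lack the fluorophore responsible.

1. Build Anp1-GFP with the same promoter, linker, tagged end and copy number. This is the decisive step, since further repeats with the blue strain leave the tag untested.
2. Grow and image both strains together, with and without inositol, on three or more days. Wash all samples identically.
3. Record the percentage of outlined cells in every sample, keeping the days separate.
4. Conclude that Anp1 moves only if withdrawal repeatedly produces outlines in the GFP strain as well. Outlines confined to the blue strain are probably artifacts.

This behavior of mTagBFP2 is known from limited observations in log-phase cells and has not been characterized under starvation, so your own comparison must decide. The puncta may remain usable either way, but check them separately against Golgi and other organelle markers.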